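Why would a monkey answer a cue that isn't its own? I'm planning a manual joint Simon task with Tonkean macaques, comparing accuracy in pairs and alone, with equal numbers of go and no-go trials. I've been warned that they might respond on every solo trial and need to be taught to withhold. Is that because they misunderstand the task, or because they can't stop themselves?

That question is unsettled, but either cause breaks the control. Constant responding occurs in Tonkean macaques on manual tasks, and it fixes compatible and incompatible accuracy at 50%, erasing any difference. Joystick-using capuchins show a solo effect after go/no-go training. In macaques that remedy is untested, so the same outcome is only a possibility.

Labs get different results, so inspect your animals' absolute accuracy and withholding rates. For any that nearly always respond, try rewarding correct waiting, retest them alone, and require selective withholding before calling their joint effect social.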